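When a small share of an activity supports most of its output, interventions look weaker than they are.

The receptor US28 illustrates this. It signals continuously without a ligand, and a tenfold cut in its abundance can leave about half the signal. A few receptors are probably enough to drive the pathway close to its limit.

Sea urchin embryos provide another example. Blocking β-catenin synthesis just after fertilization spares an initial burst of the protein, which is sufficient to activate skeleton-forming genes. The mechanisms differ, but each treatment leaves a remnant that accomplishes a great deal.

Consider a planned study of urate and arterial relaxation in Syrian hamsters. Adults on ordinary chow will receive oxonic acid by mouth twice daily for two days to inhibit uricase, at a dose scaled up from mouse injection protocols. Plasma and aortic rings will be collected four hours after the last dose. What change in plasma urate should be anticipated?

The remnant here would be whatever uricase the drug fails to inhibit, and its accomplishment would be continued urate removal. A proportional forecast may therefore be too high, and normal arteries could be misread as tolerating an excess that never arose. The embryologist can simply block earlier, but an earlier start need not make enzyme inhibition complete. The better model is the receptor, whose response curve has to be measured.

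Hamsters may behave differently from mice, in which the evidence itself varies between laboratories. Chow-fed ICR mice given 1.5 g/kg orally twice daily for up to three days can show essentially baseline urate at four hours. An equal dose of the precursor inosine alongside it yields only about 120 µM. Conversely, inhibitor alone can elevate urate in Kunming mice over seven days at 250 mg/kg daily, accompanied by kidney injury.

No fold rise should therefore be assumed. Run a hamster pilot with saline controls, sampling near one, two, four and eight hours to separate a brief peak from no response. If the curve is flat, evaluate inosine with and without inhibitor, or a longer course with renal monitoring.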